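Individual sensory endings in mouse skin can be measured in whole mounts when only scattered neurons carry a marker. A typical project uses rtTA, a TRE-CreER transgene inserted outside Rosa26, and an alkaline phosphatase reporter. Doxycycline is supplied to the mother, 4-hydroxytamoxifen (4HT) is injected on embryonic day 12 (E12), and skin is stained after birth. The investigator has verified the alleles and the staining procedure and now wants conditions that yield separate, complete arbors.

The first variable to test is the day doxycycline begins. A Tet-controlled CreER can lose inducibility while it sits idle during early development, probably through epigenetic silencing. The intuitive approach of inducing shortly before injection and then adjusting 4HT may therefore fail at every dose, because too little recombinase is made.

For retinal labeling with both components at Rosa26, the useful start is E2–E4, and starts after about E5 give little labeling. That window is not established for skin innervation or other insertion sites, so it must be checked.

Assign plugged females to begin doxycycline at either E3 or E9, using 1 mg/mL in water through E13 as a provisional regimen. Give both groups the same intraperitoneal 4HT dose at E12. Add doxycycline-only litters for background and positive controls given doxycycline from conception plus 4HT.

If only the early start works, adopt it and then titrate 4HT. If both work, choose the schedule giving separate arbors with less background. Finally, collect at least N/p specimens across several litters, where N is the number required and p is the usable fraction.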